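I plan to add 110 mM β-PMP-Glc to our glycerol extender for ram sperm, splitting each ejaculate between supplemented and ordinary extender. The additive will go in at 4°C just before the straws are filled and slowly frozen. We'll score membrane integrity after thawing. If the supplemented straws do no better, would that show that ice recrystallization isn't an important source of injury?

Differences between rams would be most people's objection, but splitting each ejaculate deals with those.

I'd look at the late, cold addition. Your inference treats an inhibitor's presence as proof that it can protect, yet an additive given too little warm contact with cells may inflict damage of its own, by a route that remains unknown. In your straws, such damage could cancel any benefit from smaller crystals, and you would wrongly dismiss recrystallization.

Red cells give grounds for suspicion. There, this dose helps after 5–10 minutes at room temperature, while ice-cold or omitted incubation drops integrity 10–20 points beneath glycerol alone. Half the dose can be harmful too. Sperm may respond differently, so find their window directly. Try 0, 5, 10 and 30 minutes of exposure, at room temperature and at 4°C, retaining your gradual chilling and giving each additive-free control the same temperature history. Test doses on both sides of 110 mM, and choose by post-thaw integrity before interpreting any failure.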